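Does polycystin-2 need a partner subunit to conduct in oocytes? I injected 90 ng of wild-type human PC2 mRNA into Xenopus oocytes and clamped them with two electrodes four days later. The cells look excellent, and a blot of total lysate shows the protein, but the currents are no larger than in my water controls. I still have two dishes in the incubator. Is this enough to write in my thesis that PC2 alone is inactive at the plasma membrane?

That sentence would mistake an early recording for an inactive channel. At 90 ng, wild-type PC2 alone can be undetectable on days 3–5 and measurable on day 7. Keep those dishes, and their water controls, for three more days. Slow surface accumulation is a possible but unproven reason, and a lysate blot does not show where the protein sits.

On day 7, use buffered 100 mM NaCl with no added calcium. From −50 mV, step for 400 ms to voltages between −100 and +100 mV, spaced 20 mV apart, and compare the final currents with same-age controls.

Aging oocytes can become leaky, so in your next batch co-inject dominant-negative D643K at 1:1. It should suppress the extra current and have no effect on background when injected alone. The timing rests on one laboratory's experience, so also compare days 5 and 7 at 30–120 ng.

Avoid substituting F604P to save time. Beyond its altered gating, it can respond to polycystin-1 with less inward current where wild type responds with more.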